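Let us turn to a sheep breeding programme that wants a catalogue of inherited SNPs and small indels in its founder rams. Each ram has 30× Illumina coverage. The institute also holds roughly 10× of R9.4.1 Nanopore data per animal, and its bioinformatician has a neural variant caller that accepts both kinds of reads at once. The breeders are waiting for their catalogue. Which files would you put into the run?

Use only the Illumina files. Sparse, noisy long reads disagree about repeat lengths and confuse even a network trained on that mixture, so errors could triple, with indels hit hardest. Combining earns its place when Illumina falls under about 15×, or when Nanopore nears 30× and you care about SNPs or duplications. Now, this guidance comes from human data, and labs disagree, so test it. Take an animal with trusted genotypes, unseen in training, match your depths, and switch only if joint calling beats the better single platform's F1 for your variants.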